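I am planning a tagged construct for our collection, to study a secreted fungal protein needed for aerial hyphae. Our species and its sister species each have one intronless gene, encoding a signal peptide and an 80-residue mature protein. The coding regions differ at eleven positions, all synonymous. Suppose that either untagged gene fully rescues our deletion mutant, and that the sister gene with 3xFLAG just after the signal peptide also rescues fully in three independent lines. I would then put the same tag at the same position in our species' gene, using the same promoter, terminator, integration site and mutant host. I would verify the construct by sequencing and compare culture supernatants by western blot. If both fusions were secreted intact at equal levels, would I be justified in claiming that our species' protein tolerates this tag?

A western blot shows that a protein is made and secreted at about the right size, but it cannot show that the protein works. A 3xFLAG tag adds more than twenty residues, many of them charged, to a mature protein of only eighty. It could plausibly leave secretion untouched while disrupting folding or assembly at the hyphal surface. Your claim therefore needs functional evidence, and the evidence available is the rescue by the tagged sister gene.

Does that result carry over to your species? All eleven differences are synonymous, so the two genes encode the same amino acid sequence, including the signal peptide. With the same tag at the same position, the fusions are also identical, down to the cleavage junction. Both are made in the same mutant host, where they meet the same processing enzymes and binding partners. The protein that rescued is therefore already your species' tagged protein, and three independent lines make a lucky suppressor or an odd transformant very unlikely.

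What remains is whatever the nucleotide differences could do. Synonymous changes can alter RNA stability or translation, or occasionally create a splice site. Yet both untagged genes rescue fully, and the promoter, terminator and integration site are held constant. An unexpected interaction between the tag sequence and your gene's codons should show up as reduced or truncated product, which equal, intact secretion would exclude. Codon choice can sometimes influence folding, but here it would have to do so only in the tagged version, and without affecting secretion. That is too remote to justify another round of rescue experiments.

Yes, with the sequence verified and the blot as you describe, you could claim with high confidence that the protein tolerates this tag for its role in aerial hypha formation. Go ahead with the construct, and note in the collection record that rescue was demonstrated using the sister coding sequence, which encodes an identical fusion.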